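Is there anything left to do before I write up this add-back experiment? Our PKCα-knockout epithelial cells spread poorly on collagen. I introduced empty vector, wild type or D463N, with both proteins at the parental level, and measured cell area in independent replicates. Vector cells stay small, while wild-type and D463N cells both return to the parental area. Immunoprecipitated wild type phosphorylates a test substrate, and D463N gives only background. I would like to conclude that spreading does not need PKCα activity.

**Best answer:** An inactivating substitution can remove more than catalysis, even when the kinase is folded and primed. D463N, for instance, binds ATP over 1,000-fold more weakly than wild type and can behave abnormally in cells, while the equally inactive D463H tends to match or exaggerate wild type. That matters when a mutant fails to rescue, because either lost activity or altered conformation might be responsible. You would then compare substitutions with measured ATP affinities.

Your D463N restores spreading, so there is no failure to explain. Whatever else it has lost, it retains what this assay needs. The ordinary reading is right, and you can proceed without another mutant or a binding titration.

1. Summarize cell area within each independent replicate, and use those summaries as your units of analysis. Cells sharing a dish are not independent.
2. Compare each add-back with empty vector, giving the differences and their confidence intervals.
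3. Compare D463N directly with wild type. Show that interval too, so readers can see how large a shortfall your data exclude.
4. Plot the parental cells alongside them and include the expression blot. These show that rescue occurs at a normal dose and does not overshoot.
5. Include the kinase assay, since your argument depends on the rescuing protein being inactive.

You can then write, "Catalytically inactive PKCα restored spreading on collagen at endogenous protein levels, indicating that its kinase activity is dispensable under these conditions."

Keep the claim to this readout in these cells. The result does not identify a binding partner, nor does it establish that D463N is normal in every respect. Evidence on how these mutants behave is limited and differs among laboratories, so check rescue afresh if you move to another cell type or phenotype. For the question you asked, your experiment is sufficient.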